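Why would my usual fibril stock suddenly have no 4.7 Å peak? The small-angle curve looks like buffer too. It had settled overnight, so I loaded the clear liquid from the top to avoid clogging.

You almost certainly loaded the supernatant and left the fibrils in the sediment, which explains why both angular ranges look like buffer. Your stock is probably fine.

- Resuspend it by flicking and pipetting with a wide-bore tip, then load straight away into a 1.5 to 2 mm capillary.
- For a stronger peak, load the sediment itself and spin it gently down to beam height, aiming for 10 mg/mL or more.
- Check that the beam hits the material, and compare early and late frames for settling.

Keep the supernatant run, as it makes a good background. If the sediment also shows no peak, check it by TEM or thioflavin T, and dry a little into a stalk or film to measure without the water background.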